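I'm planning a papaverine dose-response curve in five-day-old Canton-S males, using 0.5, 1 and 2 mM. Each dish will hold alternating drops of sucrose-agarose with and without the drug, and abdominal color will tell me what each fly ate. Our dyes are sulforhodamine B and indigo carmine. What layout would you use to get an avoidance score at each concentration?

Put sulforhodamine B (0.5 mg/mL) in the papaverine food at every dose, and indigo carmine (0.25 mg/mL) in the plain food, without reversing the colors on any dish.

Indigo carmine appears to become harder to see over time when the food contains papaverine. If that blue vanished on reversed dishes, males that sampled both foods would count as avoiders, and those that took only papaverine would count as empty. Averaging with equally many unaffected dishes would remove just half of the error.

Use 200 mM sucrose in 0.75% agarose throughout. Let the males feed in darkness for two hours at 25°C, then freeze them and dissect the abdomens. Score each dish as blue-only minus red-only flies, divided by all fed flies.

Because color now always goes with the same food, any liking for a dye enters your scores. Estimate it with red sucrose against blue sucrose in each session, and plot those dishes as the zero-dose point of your curve.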